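An export-negative control is meant to show how much of a bacterial surface extract is background. In mycobacteria, a protein with a mutated secretion motif can vanish from the medium yet remain extractable from the surface, for reasons still unknown. Using that mutant as the blank discards real signal. A control can be negative in one assay and positive in the next.

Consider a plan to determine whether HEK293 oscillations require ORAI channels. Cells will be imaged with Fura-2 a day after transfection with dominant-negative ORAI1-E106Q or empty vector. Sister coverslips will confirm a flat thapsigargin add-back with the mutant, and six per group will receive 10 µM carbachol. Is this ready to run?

Here too, the blank earns its status outside the assay that matters, where lingering function may count for more. The add-back is analogous to the medium, and spiking to the surface extract, though no shared mechanism is implied. Undetected influx probably sustains spikes, which would be misread as ORAI-independent.

The plan needs another arm, since a flat add-back can coexist with oscillations in HEK293 cells, even though E106Q largely abolishes them in HSG salivary cells. Include triple-knockout or Gd3+-treated cells in the carbachol recordings, keeping all groups in 2 mM calcium. Expose the mutants to 5 µM Gd3+ as well, and call the block complete only if they match the zero reference and show no further inhibition.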